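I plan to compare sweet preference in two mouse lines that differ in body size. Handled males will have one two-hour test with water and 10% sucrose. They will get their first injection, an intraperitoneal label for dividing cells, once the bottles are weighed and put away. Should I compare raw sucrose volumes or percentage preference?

With any relative measure, I ask whether the reference shifts, because the answer shifts with it. Bat researchers miss torpor when the skin temperature they use as a warm reference is itself cold. Similarly, an unfamiliar injection before a sucrose test can raise a mouse's water intake, enlarging total fluid and lowering preference despite normal sucrose drinking.

For that to happen, the injection must precede the drinking. Yours follows the only test, when both volumes are already recorded.

Use percentage preference, which helps allow for larger mice drinking more overall. Familiarise them with the bottles, balance the sides, subtract drip and divide sucrose by total fluid. Your injection needs no rehearsal.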